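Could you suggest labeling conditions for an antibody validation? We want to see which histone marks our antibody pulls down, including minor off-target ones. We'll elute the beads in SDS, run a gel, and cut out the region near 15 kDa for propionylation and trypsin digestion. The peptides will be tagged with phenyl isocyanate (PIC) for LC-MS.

Antibody peptides swamping the run would be the usual fear, but both chains migrate well above your slice.

I'd pay more attention to doing chemistry on something recovered from a solid matrix. Whatever washes out alongside it may interfere, so amounts established in clean solution can prove too small.

With gel-extracted histone peptides, the in-solution treatment of 1% PIC for 60 minutes leaves a fraction untagged. Carryover may consume the reagent, although this hasn't been demonstrated. Minor marks could go unseen, flattering your antibody's specificity.

Use more PIC as well as more time, rather than trusting a longer wait. Extract with acetonitrile and no formic acid, concentrate, and bring to 10 µl in 100 mM triethylammonium bicarbonate, pH 8.5. Under a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile, then incubate for 90 minutes at 37 °C. Try this first on spare input chromatin from the same gel, and search for both tagged and untagged peptides.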